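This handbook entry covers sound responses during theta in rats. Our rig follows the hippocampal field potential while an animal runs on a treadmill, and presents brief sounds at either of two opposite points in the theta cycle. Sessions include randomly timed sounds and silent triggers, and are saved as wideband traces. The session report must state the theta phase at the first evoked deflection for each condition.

1. Measure theta frequency f from the 1/f-corrected spectrum and deflection latency L from randomly timed sounds, because both vary between animals.

2. Cut raw windows ending exactly at onset and at L. This matters most, because zero-phase filtering lets later evoked activity reach backward. Conditions can then look opposite at onset yet almost identical at L.

3. Fourier transform each window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal 0.75f–1.25f band-pass, which limits endpoint distortion. Invert and record the last angle.

4. Score the rig at onset, since later convergence does not imply mistiming. The mean of exp(i × phase error), in radians, gives bias as its angle and consistency as its length.

5. Report the causal phases at L, noting that filter lag makes them reflect mostly presound theta.

6. Add the mean random-sound response to silent trials and compare causal and zero-phase estimates. This guidance comes from human alpha, so its importance in rats needs checking. Convergence in these synthetic trials requires no reset, and weaker responses should produce less.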